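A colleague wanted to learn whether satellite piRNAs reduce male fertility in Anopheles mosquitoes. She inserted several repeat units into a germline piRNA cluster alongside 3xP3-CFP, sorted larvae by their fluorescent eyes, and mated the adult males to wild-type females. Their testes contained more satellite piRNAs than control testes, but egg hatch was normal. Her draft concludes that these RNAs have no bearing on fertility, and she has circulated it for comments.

The conclusion is premature because every experimental male retained CFP within the cluster. A strong marker promoter in that position can conceal a biological effect, perhaps by altering how transcripts are made or routed. Her sequencing establishes abundance but says nothing about activity. This concern comes from one fly construct and may not carry over to mosquitoes, which she can find out by removing the cassette.

She should excise it with Cre if it lies between loxP sites, then outcross Cre. Failing that, she should delete it by editing or rebuild the line. Once PCR confirms that CFP is gone and the repeats remain, she should repeat the hatch assays and testis sequencing on background-matched parental, marked and marker-free males, also checking the host cluster's output.

I would also ask for an independent increase from the native satellite. The fly option, Kipferl loss, counts only after replicated sequencing confirms a small RNA rise in testes of the assayed genotype. Any mosquito substitute needs the same validation.

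Reduced hatch after both manipulations would suggest masking. Normal hatch from marker-free males that still overexpress would support a null at that dose.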